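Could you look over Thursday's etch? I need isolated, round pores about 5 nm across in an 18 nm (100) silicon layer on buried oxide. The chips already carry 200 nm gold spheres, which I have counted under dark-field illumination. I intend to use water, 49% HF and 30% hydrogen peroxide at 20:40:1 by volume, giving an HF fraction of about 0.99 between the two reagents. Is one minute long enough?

A minute is fine, but cut the peroxide eightfold. At your roughly 160 mM, gold can travel sideways and leave slits up to micrometers long, probably because oxide blocks its way down while oxidant keeps it etching. A high HF fraction does not prevent this.

Mix the same ingredients fresh at 160:320:1, giving 19 M HF and 20 mM peroxide. Apply 10–20 µL with full HF precautions, since skin contact can be fatal. Support for this recipe is qualitative, so scan wide SEM fields on one chip first. Should slits appear, halve the peroxide without changing HF.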